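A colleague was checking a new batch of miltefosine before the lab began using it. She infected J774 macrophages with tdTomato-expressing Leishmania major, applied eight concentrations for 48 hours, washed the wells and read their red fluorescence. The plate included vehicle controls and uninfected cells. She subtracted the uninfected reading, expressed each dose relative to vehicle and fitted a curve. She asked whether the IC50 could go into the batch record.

Red light from these wells comes from the parasites' reporter, plus background from cells and plastic. It misleads when a treatment adds light of its own, as flavonol aglycones can in macrophages at tens of micromolar, even after washing and blank subtraction. Their IC50s need counts of stained amastigotes. Her only compound, however, is miltefosine, which does not fluoresce in this channel. The uninfected wells are therefore a suitable blank, and her calculation, 100 × (1 − corrected treated signal/corrected vehicle signal), gives inhibition. Provided her doses bracket 50%, she can record the fitted IC50.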